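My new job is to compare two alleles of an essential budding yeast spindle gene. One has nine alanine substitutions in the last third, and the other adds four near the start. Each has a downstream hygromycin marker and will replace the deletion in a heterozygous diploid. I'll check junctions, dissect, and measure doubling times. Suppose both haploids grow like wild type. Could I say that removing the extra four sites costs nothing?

The comparison rests on a few differences lying a long way from what I select, in cells that also contain the ancestral sequence. Nothing obliges such differences to stay with a marker. They can be lost on the way in, probably when recombination or repair draws on the older copy.

My intact chromosome could therefore turn the thirteen-site allele into something close to the nine-site one. I'd be comparing a strain with its near twin, and declaring four sites unimportant without having tested them. Both would pass my PCR.

So I have to allow that integration can drop substitutions even when the deletion has been properly replaced. Before reading anything into doubling times, I'll sequence the gene end to end from haploids of several independent transformants per allele, looking hardest at the four early codons. Each strain gets labelled by what it really carries. If those codons keep coming back wild type, I'll put both alleles and a wild-type control on the same centromeric vector with the native promoter, recover deletion haploids carrying each, and sequence them again before comparing growth.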